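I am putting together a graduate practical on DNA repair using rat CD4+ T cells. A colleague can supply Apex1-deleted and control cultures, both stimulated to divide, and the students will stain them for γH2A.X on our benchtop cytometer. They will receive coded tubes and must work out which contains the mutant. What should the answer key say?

Provisionally, the dimmer tube is the mutant. Replication and repair signaling make normal proliferating T cells bright. Removing Apex1 reduces division and leaves abasic sites uncut, so γH2A.X can drop while damage and cell death climb.

Have students identify the mutant by excess abasic sites, using an aldehyde-reactive probe, and by increased annexin V binding. They should then compare γH2A.X intensities, expecting the control to be higher. This expectation is borrowed from mice, and labs have had mixed results, so run your rat cultures yourself before printing the key.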